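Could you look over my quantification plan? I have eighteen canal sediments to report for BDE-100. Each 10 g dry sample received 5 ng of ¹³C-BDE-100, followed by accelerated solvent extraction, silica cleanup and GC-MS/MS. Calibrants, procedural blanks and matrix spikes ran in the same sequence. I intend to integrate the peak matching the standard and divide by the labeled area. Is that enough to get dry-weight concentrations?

Yes, one peak per channel is right here. That approach falls short for the hydroxylated compound 6'-OH-BDE 100, whose native and labeled forms partly transform, especially during accelerated solvent extraction, into an OH-pentaBDE that elutes slightly earlier on reversed-phase LC. There, parent and product areas must be summed in both channels. Your analyte is BDE-100 itself, which has no hydroxyl group, so that conversion does not apply.

Locate the labeled BDE-100 in each run, and accept the coeluting native peak if its confirmation ion ratio agrees with your calibrants. Leave neighboring peaks out, because other pentaBDEs, such as BDE-99, share the transitions.

Take R as native area divided by labeled area, and regress the calibrants' R on their native/labeled concentration ratio to get slope a and intercept b. With 5 ng of label in 10 g, the concentration is [(R − b)/a] × 0.5 ng/g. Review your blanks and spike recoveries as usual, and include them in the report.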